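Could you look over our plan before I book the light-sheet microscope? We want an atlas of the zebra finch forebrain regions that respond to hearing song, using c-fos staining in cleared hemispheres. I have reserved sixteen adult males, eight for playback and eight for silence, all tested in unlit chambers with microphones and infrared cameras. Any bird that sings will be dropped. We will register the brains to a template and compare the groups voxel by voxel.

Make measured stillness a condition for entering the atlas, and reserve enough birds to afford it. Song can set half or more of zebra finches hopping even in darkness. Movement induces activity genes around the song nuclei, so your voxel test could label that tissue auditory.

Pilot the playback on camera to estimate p, the fraction staying awake, silent and still, and then test about 8/p birds. Budget sixteen or more for playback alone until you know p, because the expected loss rests on little evidence.

Have someone blind to treatment count hops, steps and wing movements in both groups, during the session and the hour before. There is no validated cutoff, so set one from resting controls before viewing any brains. Apply it to both groups and report exclusions, since you may be selecting less responsive birds.

Build the atlas from still listeners versus still controls, and image the movers separately. Avoid simply masking movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium also respond to sound.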